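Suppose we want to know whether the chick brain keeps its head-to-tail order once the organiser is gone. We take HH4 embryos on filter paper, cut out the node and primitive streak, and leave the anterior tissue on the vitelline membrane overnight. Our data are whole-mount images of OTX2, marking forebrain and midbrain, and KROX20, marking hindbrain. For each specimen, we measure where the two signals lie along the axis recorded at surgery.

Start from what sets a stained cell's location: final position = starting position + displacement. Marker order reports patterning only if displacement preserves the order of cells.

The operation breaks that condition. It leaves two neural halves flanking a slot, while extraembryonic tissue spreads outwards. The halves fold independently, advance, collide and protrude into the free space behind them. Correctly specified OTX2 cells can thus finish posterior to KROX20, often in several patches.

It follows that we must remove both the gap and the room to spread. Clear yolk and saline, then bring the cut edges into contact with an eyelash knife. Burn small membrane spots with a soldering iron at about 250°C, close around the entire explant, because a partial or distant barrier permits expansion. Recheck contact and incubate for about 24 hours. The midline can now heal in its original orientation.

Support comes from example movies and stains, so verify this by filming pilots. Co-stain for CHORDIN and separate the positives. Normal order in the negatives shows only that coarse patterning can proceed without the node after excision.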